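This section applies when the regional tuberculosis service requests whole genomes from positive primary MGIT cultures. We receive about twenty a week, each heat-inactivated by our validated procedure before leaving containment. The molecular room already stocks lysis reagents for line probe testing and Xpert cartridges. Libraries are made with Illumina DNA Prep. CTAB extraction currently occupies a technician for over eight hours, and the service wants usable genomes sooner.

Use GenoLyse with purification. Rejecting it because alkali denatures DNA would discard a route that can perform comparably to CTAB.

1. Wash cells with saline and apply DNase to reduce foreign DNA.
2. Lyse as directed, but heat at 95°C for ten minutes. Pellet debris at 21,000 × g for ten minutes.
3. Concentrate the DNA by adding 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol to 190 µL of supernatant. Leave for one hour at −20°C and spin for ten minutes at 4°C.
4. Remove salt with 70% ethanol, dry, and resuspend in 20 µL of water.
5. Clean with an equal volume of AMPure XP, because crude lysate is unproven. A poor A260/230 ratio alone does not justify rejection.
6. Amplify a mycobacterial target near 600 bp to flag incompatible extracts. Never substitute Xpert buffer, whose extracts fail even when yield reads high.
7. Accept samples on library concentration, fragment size, mapping and depth, since PCR-positive extracts occasionally fail.

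Supporting evidence is limited. Before retiring CTAB, run both routes on individual cultures, including scanty ones.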